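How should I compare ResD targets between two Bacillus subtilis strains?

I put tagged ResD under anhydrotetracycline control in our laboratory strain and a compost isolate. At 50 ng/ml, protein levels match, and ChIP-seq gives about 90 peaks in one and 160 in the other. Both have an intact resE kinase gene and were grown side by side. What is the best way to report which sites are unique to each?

Before calling any site unique, run both strains at a low and a high dose and measure phosphorylation. Even with equal protein and working kinases, the phosphorylated fraction can differ about fivefold, hiding sites in either strain. Your longer list need not mean greater activity. With less phosphorylation, some regulators lose their sites, while others weaken at key promoters but gain peaks elsewhere.

1. Keep 50 ng/ml if it gives clean peaks, and add 200 ng/ml. Confirm by Western blot that ResD rises. Extra induction may recover sites in one strain while raising background in the other.
2. Run cold, unboiled extracts from all four conditions on Phos-tag gels, because phospho-aspartate is labile. Include a heated control. The phosphorylated fraction is shifted signal / (shifted + unshifted signal).
3. Multiply that fraction by total abundance to anticipate which strain needs more inducer. Do not use this rough guide to normalize reads.
4. Perform replicated ChIP-seq on all conditions in parallel, with untagged and uninduced controls.
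5. Apply the same thresholds throughout, such as enrichment above four and an irreproducible discovery rate below 0.05. A site is shared if each strain passes at either dose. Report the doses separately too.
6. Compare enrichment at each site, separating promoter from non-promoter peaks, and revisit absences at a relaxed cutoff. Widespread weak peaks that grow with induction suggest a global activity difference. Opposite shifts between the two classes can also reflect phosphorylation. If signal stays poor, consider another dose.
7. Repeat ChIP-seq in a resE mutant of the more phosphorylated strain, since even absence at both doses may reflect phosphorylation. Inspect remaining candidates for missing genes or altered promoters, and check targets against mutant transcriptomes.

The two-dose evidence is narrow and correlational, and other labs report mixed results. Use the sites gained and lost in your resE mutant to check how ResD behaves.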